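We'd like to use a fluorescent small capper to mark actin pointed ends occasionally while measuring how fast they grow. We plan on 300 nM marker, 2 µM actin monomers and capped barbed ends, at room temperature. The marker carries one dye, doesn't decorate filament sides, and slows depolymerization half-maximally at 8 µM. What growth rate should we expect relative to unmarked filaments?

Your only potency figure comes from a structure that is shrinking, and you want a forecast for one that is growing. Preventing gain and preventing loss are distinct abilities, so a dose that is negligible for one can be nearly saturating for the other.

Taking 8 µM as the dissociation constant predicts less than 4% inhibition. But some pointed-end cappers block addition at roughly 100- to 250-fold lower concentrations than they need to slow loss, which makes them at least as potent as tropomodulin against growth. If yours is similar, 300 nM would produce around 80 to 90% of its maximal inhibition, and you would report a suppressed rate as the natural one. This unexplained behavior is documented in only one family, so I can't give you a number.

You can get one from a bulk elongation titration. Incubate the labeled marker, from a few nanomolar to several micromolar, with 0.8 µM F-actin and 8 nM capping protein. Add 2 µM monomer (8% pyrene-labeled), and express each initial slope relative to a marker-free sample. Read your expected rate off that curve at 300 nM. If it is appreciably reduced, work well below the elongation midpoint or mark the ends another way.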